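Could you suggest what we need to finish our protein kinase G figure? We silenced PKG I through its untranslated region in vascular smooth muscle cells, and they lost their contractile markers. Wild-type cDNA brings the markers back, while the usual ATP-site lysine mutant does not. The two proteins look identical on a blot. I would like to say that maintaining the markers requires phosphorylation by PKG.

So far, you can say only that this mutant did not rescue. PKG also binds partners, and the lysine substitution could change its shape or interactions without changing its abundance.

1. Most importantly, disable PKG through its regulatory region. Try single substitutions at residues that directly contact cGMP, sparing structural motifs. Another ATP-site mutant could repeat the same hidden defect.
2. Include a fragment without the kinase domain, keeping the leucine zipper and regulatory region whole.
3. Express all variants at matched levels in silenced cells, with wild-type and vector controls.
4. Measure cGMP-stimulated VASP phosphorylation in PKG-deficient cells and in yours. PKG has two cGMP sites per chain, so one substitution may leave activity.
5. List each variant's activity beside its marker rescue.

One verified inactive variant that restores the markers argues against your claim, whatever the lysine mutant does. Check it for weak residual phosphorylation, and seek confirmation with the fragment in knockout cells. If all routes fail, write that the results support a kinase requirement without proving it.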